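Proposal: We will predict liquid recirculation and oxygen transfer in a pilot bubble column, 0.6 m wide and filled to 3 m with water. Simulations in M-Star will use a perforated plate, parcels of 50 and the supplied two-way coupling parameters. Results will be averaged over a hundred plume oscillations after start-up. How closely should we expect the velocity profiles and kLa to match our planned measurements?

Review: A wandering plume usually raises doubts about averaging, but a hundred oscillations should be ample. My reservation is that the column's sole source of momentum is modelled in clusters. Conserving material during clustering does not conserve force, and any force left out weakens the motion that it should sustain.

The supplied rule in M-Star has been to multiply a bubble's force by the square root of the parcel count, omitting about six-sevenths of it here. Airlift circulation roughly halves under that treatment, and I would expect a substantial deficit in this column too. Yet kLa may agree well, tempting the authors to declare the model validated and distrust their velocity probe.

The proposal should state the third-law coupling exponent and set it to 1. At this scale that should reproduce individual-bubble velocities, with kLa a few percent lower. Please add a run with one bubble per parcel, and judge velocity, holdup and kLa separately against it and the measurements. Any industrial extension will need a fresh stability check, and possibly an exponent nearer 0.9.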